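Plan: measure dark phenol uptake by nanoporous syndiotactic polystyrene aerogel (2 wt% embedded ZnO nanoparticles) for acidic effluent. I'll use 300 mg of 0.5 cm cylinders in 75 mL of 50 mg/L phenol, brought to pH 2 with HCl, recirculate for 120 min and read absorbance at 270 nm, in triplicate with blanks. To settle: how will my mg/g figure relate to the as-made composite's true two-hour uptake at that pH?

My first question is whether the ZnO survives the acid. I have 6 mg of it, about 0.074 mmol, which would consume about 0.15 mmol of protons, and the solution supplies roughly 0.75 mmol. Any ZnO that the liquid reaches can therefore dissolve, although the hydrophobic polymer may shield much of it.

Would that move my number? In the dark, phenol is taken up mainly by the nanocavities of the crystalline polystyrene, which dilute HCl leaves intact. Even at a generous few mg of phenol per gram of oxide, the ZnO would account for only around 0.1 mg/g of composite, against a ceiling of 12.5 mg/g for complete removal. Total dissolution would raise the pH only to about 2.1, where phenol, with a pKa near 10, is still neutral. Dissolved zinc and chloride barely absorb at 270 nm, where my starting absorbance should be roughly 0.8 in a 1 cm cell. Besides, any leaching is part of how the as-made material behaves at pH 2.

I also wonder whether 0.5 cm cylinders will equilibrate in 120 minutes. They may not, but that would matter only if I claimed an equilibrium capacity, and I am asking for two-hour uptake.

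So I expect my figure to match the true two-hour uptake under these conditions, within ordinary measurement error. I'll multiply the concentration drop in mg/L by 0.075 L and divide by the initial 0.300 g, correcting for losses in an aerogel-free blank run through the same loop. Zinc loss would matter for later photocatalytic reuse, but it doesn't undermine this measurement.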